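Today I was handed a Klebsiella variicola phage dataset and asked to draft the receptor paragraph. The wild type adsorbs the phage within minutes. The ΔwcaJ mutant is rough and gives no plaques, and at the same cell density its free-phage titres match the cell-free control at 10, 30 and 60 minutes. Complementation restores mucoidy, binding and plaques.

Is there any leftover binding for me to explain? When a rough mutant keeps taking up phage, retained large polysaccharide can masquerade as a second receptor. I would then want a polysaccharide gel and different mutants sampled early and late. Reports on that conflict, so I check the actual time course. Here it stays at background for the full hour, leaving nothing to misattribute, and restoring the gene restores attachment. I'll plot adsorption as usual and write that this phage needs capsule for detectable binding under our conditions.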